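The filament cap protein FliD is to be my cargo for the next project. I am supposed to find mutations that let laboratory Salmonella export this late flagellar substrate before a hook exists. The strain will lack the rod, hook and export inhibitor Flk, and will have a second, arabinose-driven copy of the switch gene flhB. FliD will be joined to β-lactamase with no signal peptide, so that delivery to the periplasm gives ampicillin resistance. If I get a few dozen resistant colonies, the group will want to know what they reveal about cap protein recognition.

A quick report would credit every colony to altered flagellar recognition, when I would only have shown that β-lactamase reached the periplasm. With FlgM as the cargo in this Salmonella background, secY mutants turn up alongside flagellar pore mutants and can be roughly half of colonies chosen by size. Their likely route is the general Sec pathway. I can't carry that fraction over to FliD, but if my fusion escapes similarly, I could end up explaining cap recognition with cells that never use the flagellum.

So the work has to turn on removing the exporter.

First I'll confirm that 15 µg/mL ampicillin stops my parent strain, since I am borrowing that dose from the FlgM recipe. I'll grow ten independent cultures in 0.2% arabinose and plate 10^9 cells of each on bile-salt agar with the drug and the same arabinose. After a night at 37°C, I'll replica-plate onto that medium and save a large and a small colony from each culture. If the group wants proportions, I'll pick at random.

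Next I'll delete the pore gene fliP in a copy of each isolate and compare its resistance with the original's. Anything still resistant is nonflagellar and leaves the recognition study. For those I'll sequence secY and the junction upstream of the fusion, in case a deletion has attached a signal peptide.

Isolates that turn sensitive get mapped and sequenced, beginning with flhBAE and fliE–fliR. That covers the pore genes fliP, fliQ and fliR without presuming they are responsible.

I'll also delete fliK, which encodes the hook-length ruler, from the original flagellar isolates. With the FlgM reporter, pore mutants need it even without a hook, and mutants missing FlhB's cleaved domain don't. Since fliK mutations also arise in that selection, I'll name genes only from mapping and sequence.

Only the fliP-dependent isolates will go forward as candidates for altered cap export.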